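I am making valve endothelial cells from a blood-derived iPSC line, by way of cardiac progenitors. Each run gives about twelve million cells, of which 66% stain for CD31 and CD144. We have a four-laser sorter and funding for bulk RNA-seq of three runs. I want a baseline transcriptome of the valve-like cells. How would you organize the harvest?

The double-positive cells from a valve differentiation are a mixture of endocardial and vascular endothelium, so sequencing them together gives an average of two identities. You can tell them apart because endocardium, valve included, is enriched for LEPR and essentially lacks CLDN5, while vascular cells express CLDN5 strongly.

First, obtain LEPR and CLDN5 antibodies that bind outside the cell, and confirm CLDN5 staining on living vascular endothelium. Leave NPR3 out of the selection, as it would recover chamber cells at the expense of valve cells.

At harvest, add a viability dye and CD144. Within viable CD144+ singlets, place both thresholds using fluorescence-minus-one controls. Send LEPR+ CLDN5− cells to your main tube and CLDN5+ cells to a second, noting the proportions in every run. If LEPR is too dim, take CD144+ CLDN5− cells and verify LEPR enrichment afterwards.

Before making libraries, check by qPCR that ADGRG6 favours the main tube and PDGFB the second. Do this on a practice run, because the sort may not transfer to every line. Treat the result as a fetal-like, endocardial-enriched baseline until you benchmark it against primary valve cells.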